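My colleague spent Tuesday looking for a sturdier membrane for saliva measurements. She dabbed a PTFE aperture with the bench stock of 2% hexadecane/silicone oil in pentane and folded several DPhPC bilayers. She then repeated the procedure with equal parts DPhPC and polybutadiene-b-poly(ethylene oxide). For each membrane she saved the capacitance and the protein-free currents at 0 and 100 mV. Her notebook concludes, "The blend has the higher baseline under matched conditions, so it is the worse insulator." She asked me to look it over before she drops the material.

My review is that the conclusion is premature, because the matched conditions include an oil that suits only the control. DPhPC tolerates hexadecane with or without silicone oil. The blend is reported to seal with plain hexadecane and to leak with the mixture she used. Her good lipid baselines therefore cannot vouch for the bench stock, and further folding on that aperture would simply reuse the oily rim.

I recommend starting over with a film and chamber that carry no silicone. She should apply a drop of 4% v/v hexadecane in pentane, give it two minutes to evaporate, and form each type of membrane as before. After a rest of five to ten minutes, she should subtract the current at zero from that at 100 mV. A difference under about 10 pA, together with a capacitance appropriate to a thin membrane, is a good seal.

Neither the size nor the mechanism of the reported leak is known, so her traces alone cannot identify it. Several independent membranes of each composition on each pretreatment would show whether the extra current belongs only to the blend with silicone.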